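Motion checks in brain imaging are meant to show that head movement has not distorted connectivity estimates. But motion averaged after corrupted frames are deleted omits the worst movements. The data can pass while connectivity still depends on how many frames each person lost.

Geneticists estimating adaptation often exclude very common variants. Without recombination, these carry the evidence that harmful mutations were dragged along with beneficial ones, so adaptation is overstated. In both cases, the excluded material would change the verdict.

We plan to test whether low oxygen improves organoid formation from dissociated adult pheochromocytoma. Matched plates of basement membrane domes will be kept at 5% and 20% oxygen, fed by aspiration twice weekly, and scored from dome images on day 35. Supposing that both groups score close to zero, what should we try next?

This score also comes from a trimmed record, and trimming misleads when what is cut differs from what is kept. The unimaged floor corresponds to the deleted frames and variants. In these cultures, organoids can appear there from about two weeks, while the dome's cells form a web that contracts into a dense cluster. Yields would read low, and an oxygen effect could be hidden. Unlike deleted data, aspirated organoids cannot be restored, so begin these precautions at plating.

1. Before changing the medium or oxygen, examine 4× wall-to-wall scans, taken weekly through the dome's depth.
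2. Replace aspiration with gentle pipetting from a clear spot, and check what is removed.
3. Record outside organoids, inside organoids and dense clusters separately.
4. Compare whole-well organoids per viable cell plated, leaving out the clusters.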